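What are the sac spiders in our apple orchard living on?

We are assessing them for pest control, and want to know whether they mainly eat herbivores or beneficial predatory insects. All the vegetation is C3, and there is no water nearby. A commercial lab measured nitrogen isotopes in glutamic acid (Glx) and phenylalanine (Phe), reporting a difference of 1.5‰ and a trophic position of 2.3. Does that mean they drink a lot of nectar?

That number is no evidence of nectar feeding. Your lab assumed a 7.6‰ increase at each link, but spiders apparently manage only about 1.9‰, which costs them roughly 0.75 on the scale. Give the final link its own term. For a C3 food chain, use:

TP = 2 + (Glx−Phe difference + 8.4 − 1.89) / 7.64

You get about 3.05, consistent with eating mainly herbivores. Support for the 1.89 is thin, and you could test it by comparing spiders reared on one food with that food. The formula also undercounts if your spiders eat other spiders.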